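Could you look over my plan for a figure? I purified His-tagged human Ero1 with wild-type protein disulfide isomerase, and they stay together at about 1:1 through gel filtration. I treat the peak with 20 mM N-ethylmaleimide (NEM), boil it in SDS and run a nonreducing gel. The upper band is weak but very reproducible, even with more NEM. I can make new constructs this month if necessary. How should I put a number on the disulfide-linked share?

Calling this mostly noncovalent could miss most of the linkage. The isomerase's Cys400 apparently stays buried during NEM treatment, then breaks the bond during unfolding, so your plateau does not demonstrate complete trapping.

Purify the C400A complex and process it identically beside wild type, confirming that the linked bands migrate together. For each, calculate 1 − (nonreduced Ero1 monomer ÷ reduced Ero1 monomer) from equal loads. A severalfold increase points to Cys400. Show the 1:1 ratio, the wild-type value labeled as a lower bound, and the mutant value, noting that the mutation can also preserve normally fleeting bonds.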